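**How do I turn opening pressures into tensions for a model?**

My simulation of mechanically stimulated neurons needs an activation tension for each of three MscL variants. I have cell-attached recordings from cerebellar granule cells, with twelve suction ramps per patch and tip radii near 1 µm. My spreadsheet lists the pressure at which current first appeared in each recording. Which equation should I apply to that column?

**Best answer**

Converting that column could give your variants nearly identical tensions even if they really differ. Initial responses are often partial bursts, which may need almost twice a sensitive variant's full-response pressure.

Rescore all twelve sweeps blind to variant and pressure. For each cell, average only the thresholds of large, quiet responses that end abruptly on release, and list cells lacking them separately. Then use τ = γ + rP/2, with adhesion γ = 1.6–3.7 mN/m, tip radius r and suction P (133 Pa per mmHg). Support for this distinction is thin, so verify your inputs with excised patches.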